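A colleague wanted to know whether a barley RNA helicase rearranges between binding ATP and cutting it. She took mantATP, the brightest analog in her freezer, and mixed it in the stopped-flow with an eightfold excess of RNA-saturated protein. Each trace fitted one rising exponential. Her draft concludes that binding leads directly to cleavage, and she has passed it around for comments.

Picking a bright analog and counting exponentials is customary, but it ignores what the product does. Weakly held diphosphate escapes and dims. When cleavage and escape are quick, that dimming keeps pace with any preceding rearrangement and can erase its rise. The draft's conclusion is therefore premature.

The main revision is to select the label by diphosphate affinity. For each candidate, she should mix the diphosphate with helicase-RNA, fit kobs = kon[diphosphate] + koff, confirm koff with an unlabeled ADP chase, and calculate Kd = koff/kon. She needs a Kd well below the enzyme concentration after mixing, because retention is about [E]/([E] + Kd). A ninefold margin retains 90%. The triphosphate must still be cleaved and bind several times faster than the following step.

If a slow rise then emerges and matches quench-flow cleavage, she should try identically labeled ATPγS, verifying that it stays intact. A surviving rise would support rearrangement before chemistry. If every product binds weakly, she should model release and leave the question open.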